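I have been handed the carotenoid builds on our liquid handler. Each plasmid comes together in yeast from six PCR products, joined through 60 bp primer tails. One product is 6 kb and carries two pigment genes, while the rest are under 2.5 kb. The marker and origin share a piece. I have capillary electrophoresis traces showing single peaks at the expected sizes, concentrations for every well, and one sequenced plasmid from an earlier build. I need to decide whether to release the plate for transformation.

I am tempted to sign off on the traces, but recombination depends on the last 60 bases of each piece, and long amplicons can have incomplete ends even when the enzyme is very accurate. A lost overlap is 1% of my largest product, within the instrument's sizing error. Selection won't protect me either, because yeast can circularize the marker and origin without the pigment genes. I need a direct check.

1. I will order primers of about 20 nucleotides matching the very outside of each overlap. The original tailed primers are useless here because they would restore missing sequence.
2. I will purify, dilute and re-amplify every fragment, alongside a no-template well and the sequenced plasmid wherever it contains the same piece and overlaps.
3. With a clean blank, a product from the plasmid but none from the fragment points to incomplete ends. If neither amplifies, I must fix the assay. A pass means only that some molecules are whole.
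4. I will remake failures from the original template with a different polymerase, starting with PrimeSTAR GXL, and test again. This is the step that matters most. A slightly higher error rate is a fair price for a piece that can assemble, and I would pay it before padding primers or splitting the fragment. Pieces that pass can keep their enzyme.
5. I will transform about 50 fmol of each passing fragment.
6. I will score correct clones as a fraction of all colonies and run PCR across every junction in the failures. If both junctions around one piece are repeatedly absent, I will remake it. Some background will remain.
7. I will sequence any plasmid we intend to reuse.

The evidence for end loss is narrow and indirect, and its mechanism is unknown, so my own reactions will decide which enzyme goes on the robot.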